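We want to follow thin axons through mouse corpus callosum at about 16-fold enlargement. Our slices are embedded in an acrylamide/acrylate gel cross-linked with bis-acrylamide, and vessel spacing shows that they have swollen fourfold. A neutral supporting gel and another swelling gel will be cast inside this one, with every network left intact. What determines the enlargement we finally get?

Final enlargement equals the enlargement retained at the last casting times the subsequent swelling. Getting four times four requires chains that can rearrange. But some bis reacts at only one end, leaving attached vinyl groups that survive washing and join the next polymerization. Direct casting can therefore tie the networks together, which should restrict swelling.

So consume those groups before each new casting. Agitate the gel in 0.2% ammonium persulfate and 0.2% TEMED in monomer-free water for 2.5 hours at 37 °C, then wash thoroughly. The gain is uncertain, so measure it against an untreated slice.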